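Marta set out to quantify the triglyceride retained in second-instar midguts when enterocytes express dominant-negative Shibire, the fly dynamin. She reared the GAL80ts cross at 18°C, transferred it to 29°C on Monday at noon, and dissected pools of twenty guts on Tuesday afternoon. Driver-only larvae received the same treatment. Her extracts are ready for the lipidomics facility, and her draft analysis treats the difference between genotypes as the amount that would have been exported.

Midgut fat rises and then falls after dynamin is inhibited. Accumulation is visible at 3 hours and pronounced at 6, but droplets are much reduced after a day. Marta's Tuesday samples come from that late phase, so they could match the controls or fall below them even if export stopped as intended. Declining uptake might explain the loss, but this remains a hypothesis.

She should repeat the collection with a 6-hour induction. The larvae should stay at 18°C until they are nearly at the harvest stage, then go onto prewarmed food in staggered batches so that each pool gets equal time at 29°C. She should expect more triglyceride than in the controls, use spare guts to scale the internal standard, and express the results relative to polar lipid.

Neither the exact peak nor the size of the increase is established, so Nile red staining of siblings should accompany the harvest. If those guts contain few droplets, she should look at earlier times before trying a longer shift.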